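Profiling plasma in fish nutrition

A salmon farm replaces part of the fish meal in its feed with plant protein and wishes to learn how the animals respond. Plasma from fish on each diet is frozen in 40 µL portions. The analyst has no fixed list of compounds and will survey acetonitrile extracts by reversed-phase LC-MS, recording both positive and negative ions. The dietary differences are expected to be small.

Small differences demand strong, repeatable peaks, and a clear supernatant does not guarantee them. Hydrophobic metabolites are thought to cling to carrier proteins and be discarded with the precipitate unless acid frees them beforehand.

The plasma is therefore adjusted to 1% (v/v) formic acid before precipitation. Weaker acidification is insufficient, and going up to 5% adds nothing. Neither an acidified extract nor an acidic eluent can replace this step.

To each 40 µL portion, add 4.4 µL of 10% aqueous formic acid. Vortex for 30 seconds and keep on ice for a short, fixed interval. Mix in 180 µL of cold acetonitrile, chill for 30 minutes, and centrifuge at 16,000 × g for 15 minutes at 4 °C. Handle blanks and pooled controls alike.

Signal typically rises for both ion types, while reproducibility improves chiefly for positive ions. Support for the method is limited and may not extend to fish, so first prepare at least five replicates of one pool with acid and five without. Look for higher intensities, lower variation and preserved priority compounds. Polar amino acids such as glutamine can lose signal and need separate validation.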